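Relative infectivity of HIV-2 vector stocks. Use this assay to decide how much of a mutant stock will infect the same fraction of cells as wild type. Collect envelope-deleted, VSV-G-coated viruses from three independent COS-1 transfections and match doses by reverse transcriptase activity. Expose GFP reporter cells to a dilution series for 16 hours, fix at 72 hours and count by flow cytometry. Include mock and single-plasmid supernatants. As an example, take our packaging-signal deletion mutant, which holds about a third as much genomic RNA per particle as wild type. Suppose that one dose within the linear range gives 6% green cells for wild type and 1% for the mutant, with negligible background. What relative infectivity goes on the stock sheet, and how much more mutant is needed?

Reverse transcriptase activity serves as a measure of the amount of virus particles, so matched doses compare the stocks particle for particle. The envelope-deleted vectors undergo a single round of infection, and the green fraction therefore reflects what the inoculum delivered, with no contribution from spread. Background is negligible and the dose lies in the linear range, so the percentages can be divided directly: 1% divided by 6% is about 0.17.

At these low frequencies, few cells receive more than one infectious particle. A Poisson correction converts the readings to about 0.062 and 0.010 infectious units per cell, a ratio of about 6.2, which is the same for practical purposes.

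The mutant dose contains only about a third as much genomic RNA, and it may seem unfair to compare stocks with unequal genome input. However, poor packaging is part of what makes this stock less infectious, and anyone pipetting it gets the empty particles along with the full ones. The RNA content would matter if the aim were to locate the defect. It would account for roughly threefold of the sixfold loss, leaving about twofold per packaged genome. For choosing a dose, the measured sixfold difference already includes it, and correcting for RNA would leave the cells underdosed.

Calculate the ratio for each of the three transfections and record the mean and spread, with the unit of normalisation stated. If the stocks differ in reverse transcriptase activity per millilitre, allow for that when converting the dose to a volume.

For this example, enter a relative infectivity of about 0.17, or 17% of wild type per unit of reverse transcriptase activity. Use about six times as much mutant, measured in those units, to infect the same fraction of cells.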